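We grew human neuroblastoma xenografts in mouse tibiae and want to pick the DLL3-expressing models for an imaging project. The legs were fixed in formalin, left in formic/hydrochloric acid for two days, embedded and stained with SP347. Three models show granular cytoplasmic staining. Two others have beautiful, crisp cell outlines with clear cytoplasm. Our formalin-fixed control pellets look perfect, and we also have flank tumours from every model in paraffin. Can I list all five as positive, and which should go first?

List the two outlined models as "indeterminate, possible decalcification artefact" and keep them off your positive list, however many cells stain.

You might reason that anything surviving two days in acid must be real. But 24–48 hours in formic/hydrochloric acid can both weaken true SP347 staining and give negative cells a membranous signal, even after formalin fixation. Genuine DLL3 is typically granular and cytoplasmic. Your pellets never entered the acid, so they cannot warn you.

Here is what I would do.

1. Confirm the decalcifier's composition and exposure time for each leg.

2. Record cytoplasm and membrane separately. The three granular models can count as positive, although their intensity may be understated.

3. Avoid calling the other two negative, because the acid may also have erased real signal.

4. Stain fresh sections of the undecalcified flank tumours. That tells you about each model, but confirming the bone lesion itself ideally takes tumour from that lesion, undecalcified or processed by a validated gentle method. Restaining the tibial blocks will not undo anything.

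5. Before the next harvest, put replicate negative, low-expressing and higher-expressing pellets through your process for its actual duration. Compare them with matched pellets given only 24 hours in neutral buffered formalin. The negative pellet is the one that exposes false staining. Formic acid/sodium formate at pH 2.2 appears gentler and is worth including.

6. Have two people calculate H-scores as 1 × percent weak + 2 × percent moderate + 3 × percent strong cells, and note localisation too. Accept a process only if negatives stay negative, low expressers remain detectable, the pattern holds and score shifts are comparable to replicate and reader variation.

The evidence is limited to a little cell-line work with this clone, so nobody can give you a false-positive rate or correction factor for your tibiae.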